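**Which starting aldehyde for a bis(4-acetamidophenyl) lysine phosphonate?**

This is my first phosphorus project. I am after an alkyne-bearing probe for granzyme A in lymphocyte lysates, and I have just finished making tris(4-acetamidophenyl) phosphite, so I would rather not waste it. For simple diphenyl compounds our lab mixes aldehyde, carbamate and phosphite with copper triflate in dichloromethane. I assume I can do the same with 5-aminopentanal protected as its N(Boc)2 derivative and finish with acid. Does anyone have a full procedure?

**Best answer**

Start from 5-azidopentanal, and run the condensation with boron trifluoride etherate in acetonitrile.

The aldehyde matters most. N(Boc)2 looks sensible because singly protected aminopentanal closes into a ring, but you would be lucky to recover a twentieth of the theoretical product. One possible explanation is that the Lewis acid strips a Boc. Phthalimide has a different drawback, in that the hydrazine needed to remove it can attack your aryl esters. An azide avoids both difficulties and typically condenses in about 60–70% yield. As for the catalyst, your lab's recipe suits triphenyl phosphite and should not be presumed to carry over to the acetamido version.

Here is the procedure.

1. React 5-bromopentan-1-ol with sodium azide in water, holding it at 80 °C for 18 hours. Low-molecular-weight azides are an explosion hazard, so make only a little, stay behind a shield and never purify by distillation.
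2. Extract the azido alcohol into ether and wash out the remaining sodium azide. Do this before introducing dichloromethane, copper or any acid, including boron trifluoride.
3. Add Dess-Martin periodinane to the alcohol in dichloromethane at 0 °C, and allow 4 hours while it comes to room temperature. Work up to obtain the aldehyde.
4. Stir it in acetonitrile with pent-4-yn-1-yl carbamate, your phosphite and boron trifluoride etherate at room temperature for 16 hours. Isolate the azido phosphonate.
5. Expose this to polymer-supported triphenylphosphine in THF for approximately 72 hours without heating. Include water, or the nitrogen will stay on the resin as an iminophosphorane. Filter and concentrate.
6. Check that the azide stretch near 2100 cm⁻¹ has vanished. Use NMR and mass spectrometry to account for the alkyne and both acetamidophenoxy groups.

The expected yield is based on only a handful of compounds and says nothing about the reduction. Spend a little phosphite on steps 4 and 5 first, then size the main batch by dividing the moles you need by the product of your fractional yields.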